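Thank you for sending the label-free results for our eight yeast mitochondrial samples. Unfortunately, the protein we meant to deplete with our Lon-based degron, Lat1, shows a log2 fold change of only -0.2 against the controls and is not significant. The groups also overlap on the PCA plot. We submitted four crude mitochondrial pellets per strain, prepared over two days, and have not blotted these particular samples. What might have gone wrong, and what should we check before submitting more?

The likeliest explanation is that Lat1 was barely depleted in these cultures. A log2 change of -0.2 leaves about 87%, although the PCA overlap says little, since losing one protein need not shift the proteome.

First check how the cells were grown. In ade2 strains such as W303, mf-Lon degradation starts only once adenine runs low and growth slows, even with constitutive expression. Rich medium, extra adenine or a log-phase harvest could therefore explain your result. Whether this applies to ADE2 strains is unknown.

Before submitting more, blot any leftover material for Lat1 and the protease, with porin as a loading control. An anti-lipoic acid antibody detects lipoylated Lat1 if you lack a specific one.

- If Lat1 is unchanged, check protease expression, induction and the tagged locus. Assembled Lat1 may also resist degradation because its C terminus lies in the pyruvate dehydrogenase core. A degron-tagged mitochondrial GFP will test protease activity, and a longer linker may improve access.
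- If Lat1 is clearly reduced, we should inspect its individual peptides and reanalyse without imputation or match-between-runs. Partial degradation could also remove a tag while leaving fragments that we still count as Lat1.
- If depletion varies between samples, suspect preparation day or a swap. Plot Lat1 and protease intensities per sample, and colour the PCA by day. This needs no new material, so do it today.

For the next submission, confirm depletion with a time course first. For ade2 cells, wash both strains into synthetic medium with 1% glucose and 0 to 2 mg/L adenine, and sample hourly for about 4 hours. Split both strains evenly across preparation days and keep an aliquot of each sample. Maintain any induction during spheroplasting so Lat1 cannot recover. If depletion stays weak, lower Lat1 expression or increase the protease.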